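Division corrects a measurement only if the reference behaves as assumed.

The calcium dye Fura-2 is read as a ratio of signals excited at two wavelengths. These can fade at different speeds, so the ratio drifts while calcium stays level, distorting peaks and recovery times.

Degrading an abundant protein can increase the display of its fragments on cells. The total of the displaying molecule can rise too, probably because fragments were scarce, so normalising to it understates the increase.

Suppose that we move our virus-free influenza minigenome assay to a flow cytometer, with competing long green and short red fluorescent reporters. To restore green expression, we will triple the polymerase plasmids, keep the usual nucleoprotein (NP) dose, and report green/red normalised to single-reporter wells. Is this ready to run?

Here too the reference can shift, since single-reporter wells also receive extra polymerase. If green dims there, the score can rise and mimic recovery.

With luciferases, polymerase alone can lower output, especially from the longer reporter, while improving the ratio. NP probably runs short, and rescue has been seen only when both increase. For fluorescent reporters this is a suspicion, so test it first.

1. Compare baseline, extra NP, extra polymerase and both, at equal total DNA.
2. Run each reporter alone and together in every condition.
3. Compare each raw intensity with its baseline.
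4. Claim recovery only if green brightens in the two-reporter wells.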